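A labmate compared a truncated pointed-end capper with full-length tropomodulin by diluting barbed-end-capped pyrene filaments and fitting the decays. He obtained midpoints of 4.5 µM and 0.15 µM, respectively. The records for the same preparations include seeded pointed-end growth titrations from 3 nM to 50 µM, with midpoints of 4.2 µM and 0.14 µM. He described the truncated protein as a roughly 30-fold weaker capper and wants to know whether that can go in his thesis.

Ranking cappers by their depolymerization midpoints is common practice, and its flaw is that it measures only protection against subunit loss. When a protein blocks addition much more readily than it prevents loss, that ranking can understate its potency against growth by around two orders of magnitude. The sign would be a growth midpoint far below the depolymerization midpoint.

These preparations show no such separation. The truncated protein's growth midpoint is 4.2 µM, essentially the same as its 4.5 µM midpoint for shrinkage. The growth series also began at 3 nM, low enough to reveal potent inhibition had there been any.

He can therefore take the usual ratio of candidate midpoint to reference midpoint. Depolymerization gives 4.5/0.15, or 30, and growth gives the same factor. His statement can go in the thesis without another titration. In the accompanying table, he should call the depolymerization values half-maximal inhibitory concentrations and the growth values apparent dissociation constants, since neither assay measures binding directly.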